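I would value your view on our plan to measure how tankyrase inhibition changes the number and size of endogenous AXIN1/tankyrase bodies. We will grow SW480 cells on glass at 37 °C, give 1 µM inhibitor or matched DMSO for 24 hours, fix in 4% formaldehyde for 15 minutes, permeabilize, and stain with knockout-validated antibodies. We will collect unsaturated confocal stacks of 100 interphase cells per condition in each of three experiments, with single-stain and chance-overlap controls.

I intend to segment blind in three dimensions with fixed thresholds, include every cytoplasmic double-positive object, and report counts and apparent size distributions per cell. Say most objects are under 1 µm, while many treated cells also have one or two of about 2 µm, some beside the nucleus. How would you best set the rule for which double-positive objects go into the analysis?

Size is one of your outcomes, so any rule that removes objects for being large needs good evidence that they are something else. Tankyrase inhibition stabilizes both AXIN1 and tankyrase, and both proteins polymerize. After 24 hours, a few 2 µm bodies among many smaller ones are a reasonable consequence of the treatment.

Does sitting beside the nucleus make them suspect? Centrosomes and aggresomes occupy that region, but SW480 cells have fairly little cytoplasm, so many ordinary bodies will lie there too. Restricting the analysis to interphase already removes mitotic spindle poles, where tankyrase can collect. Even a body at the centrosome would still be an accumulation of both endogenous proteins, which is what you set out to count. Its identity would matter more if you claimed that every body was liquid or actively degrading β-catenin.

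There is also little room for the double labelling to be false. Knockout validation addresses antibody specificity, single stains reveal bleed-through, and your overlap control estimates coincidences as staining becomes more abundant. Both conditions receive the same fixation, and there is no overexpressed protein to drive artificial assembly.

The optics do limit what size means. Brighter objects extend further above a fixed threshold, close neighbours can merge, and the smallest bodies appear about as wide as the microscope's blur. However, your stacks are unsaturated, 2 µm is well above the resolution limit, and you already call the sizes apparent. One or two large objects will barely move the median in a cell with many small ones. Removing them, by contrast, would selectively trim the treated distribution and understate the change you want to measure.

I would keep your rule as written: include every cytoplasmic object that passes the fixed thresholds in both channels, with no upper size limit or exclusion near the nucleus. Compare the per-cell results using the three experiments as your replicates. I am confident this suits a claim about number and apparent size, so go ahead.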